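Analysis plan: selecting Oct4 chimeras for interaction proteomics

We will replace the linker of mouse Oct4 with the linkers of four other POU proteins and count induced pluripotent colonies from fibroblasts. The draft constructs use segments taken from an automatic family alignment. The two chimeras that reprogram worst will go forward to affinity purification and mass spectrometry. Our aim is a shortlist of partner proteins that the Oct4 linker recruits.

The shortlist depends on each chimera changing only the linker, so junctions will be audited before ranking. The homeodomain begins with a basic cluster. Where a donor's cluster is longer, a gapless alignment can label its first residue as linker. One imported arginine may make a partly active chimera look dead, sending us after partners that were never lost.

1. Each swap will start after the last structurally equivalent residue of the POU-specific domain.
2. We will mark every parent's complete run of arginines and lysines, regardless of annotated domain edges.
3. Runs will be aligned at both ends, with a gap inside the shorter.
4. Donor sequence will stop before its own run and join Oct4's intact run, even if protein length changes.
5. Both junctions will be reread, and disputed residues will be included in one version and omitted from another.

Versions will be assayed beside wild type at matched expression. Only defects shared across versions will count toward selection. Support for this precaution comes from one paralog pair, so these comparisons will establish its importance for our donors.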